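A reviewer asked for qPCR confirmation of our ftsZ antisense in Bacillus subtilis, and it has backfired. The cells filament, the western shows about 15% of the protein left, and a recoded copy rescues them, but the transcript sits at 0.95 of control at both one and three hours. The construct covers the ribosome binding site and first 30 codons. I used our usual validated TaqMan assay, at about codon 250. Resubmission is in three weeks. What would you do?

I would add a qPCR assay at the antisense binding site and report both results. The message may be cut at the paired region, leaving a stable downstream fragment that your assay at codon 250 still detects. That doesn't happen in every system, so check by comparing positions. An antisense covering the ribosome binding site can also block translation while leaving transcript abundance unchanged. Either way, the western demonstrates knockdown, filamentation is the expected phenotype, and the recoded rescue establishes specificity.

I would spend one week on this, using the existing RNA from three biological replicates at both times. Order a SYBR pair straddling the boundary, with the forward primer at about nucleotides +10 to +30 from the start codon and the reverse at +160 to +200. The antisense lacks the reverse primer's site, so it should not amplify, which you can confirm on pure plasmid. Add another pair at around codons 50 to 100. Check their efficiencies, include no-RT controls, and heat the RNA with random primers before reverse transcription, since bound antisense can obstruct the enzyme.

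If both stay near 1, translational inhibition is the best explanation. If both fall, the message is probably being partly degraded. A drop in only the straddling product suggests local cleavage or obstructed reverse transcription. To check for interference, mix equal amounts of induced and control RNA before reverse transcription, which should give their average signal on a linear scale. A northern blot with a strand-specific probe could show cleavage directly, but I would run one only if it is routine in your lab. None of these outcomes undermines the knockdown, so don't delay resubmission for them.

If only the straddling product falls, the response could read: "As requested, we measured ftsZ mRNA by RT-qPCR. The signal fell to [value] of control at the antisense target site and remained at 0.95 downstream, consistent with local transcript loss. FtsZ protein fell to approximately 15%, and rescue by a recoded copy confirms that filamentation results from FtsZ depletion." If nothing falls, report unchanged mRNA, consistent with translational inhibition.

Put the qPCR beside the quantified western, with a small map showing the antisense and amplicons. Also change any manuscript wording that implies loss of the whole mRNA to "FtsZ depletion", so the claims match the data.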